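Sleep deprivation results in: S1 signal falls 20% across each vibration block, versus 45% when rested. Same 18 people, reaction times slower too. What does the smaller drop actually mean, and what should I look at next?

The smaller drop means the response is more sustained relative to its start. That could be reduced adaptation, but with slower reactions, I'd first suspect a weaker initial response from reduced alertness. Falls from 1.0 and 0.69 to the same 0.55 would give your two percentages.

1. Plot both time courses in percent signal change and test the session by early/late interaction. Equal peaks with a higher late response could mean reduced adaptation or, with repeated brief bursts, weaker undershoots subtracting less from later responses.
2. Compare blocks with fast and slow reactions, excluding lapses and heavy motion. If alert blocks look rested, drowsiness is likelier.
3. Check the rise time and return to baseline, since a slower haemodynamic response also flattens the decline. Measure the undershoot 6 to 10 s after each block too. Reduced adaptation is more credible if the late difference persists after adjusting for undershoot and initial peak.

If the effect survives, somatosensory evoked potentials to stimulus trains would test whether it's neural.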